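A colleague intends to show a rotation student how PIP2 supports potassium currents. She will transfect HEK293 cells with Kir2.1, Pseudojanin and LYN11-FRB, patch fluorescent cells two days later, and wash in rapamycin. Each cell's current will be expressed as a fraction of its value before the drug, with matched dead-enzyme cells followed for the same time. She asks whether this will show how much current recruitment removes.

It will. The thing to consider with this design is whether the enzyme has already reduced the current before rapamycin arrives. That happens to KCNQ1/KCNE1 in HEK293 and CHO cells, where Pseudojanin and its anchor leave very little current, and a within-cell fraction then describes only what is left.

Her channel, however, is Kir2.1. In HEK293 cells its baseline is not detectably reduced by these constructs, although recruiting the enzyme abolishes the current. The value before the drug is therefore a suitable denominator, and the fall she measures will answer her question.

Baseline effects are not the same in every lab, and her planned recordings already let her confirm her own. She need only divide starting currents by capacitance and view the active and dead groups side by side, keeping any cells with small currents. No extra transfection is needed.

She should go ahead as planned, dividing current after rapamycin by current before it and comparing those fractions with the dead-enzyme cells at the same time point.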